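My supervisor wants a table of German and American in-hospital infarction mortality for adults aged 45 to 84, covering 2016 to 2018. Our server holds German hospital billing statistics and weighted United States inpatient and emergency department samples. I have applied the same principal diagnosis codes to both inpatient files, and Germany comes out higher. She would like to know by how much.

Before answering, I need the Americans who died without being admitted. They may be billed as outpatients, whereas their German counterparts normally count as inpatients. Though few, they could represent roughly a tenth of deaths. I will take the weighted count of these emergency deaths with infarction listed first, E, and replace American deaths over cases, D/N, with (D + E)/(N + E). Emergency patients transferred or released alive stay out. My table will show both ratios, standardized by age and sex, so she can see how much billing contributes.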